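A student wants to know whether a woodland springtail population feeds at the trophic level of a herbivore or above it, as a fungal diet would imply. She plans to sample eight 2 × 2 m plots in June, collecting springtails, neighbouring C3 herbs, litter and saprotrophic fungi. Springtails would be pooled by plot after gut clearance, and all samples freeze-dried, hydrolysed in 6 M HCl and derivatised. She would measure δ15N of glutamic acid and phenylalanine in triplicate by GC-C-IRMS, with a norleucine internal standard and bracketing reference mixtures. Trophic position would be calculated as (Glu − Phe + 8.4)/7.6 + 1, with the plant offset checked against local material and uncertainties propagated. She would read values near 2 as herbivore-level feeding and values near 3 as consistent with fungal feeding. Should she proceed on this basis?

The instrument measures nitrogen isotopes in two amino acids, so I start with what could widen the gap between them. Glutamic acid becomes enriched with each trophic transfer, while phenylalanine changes little. Her equation has the correct sign for C3 plants: a herbivore should show a difference of about −0.8‰, and a consumer one step higher about +6.8‰. That separation comfortably exceeds an analytical error of roughly 1‰.

Could fungal feeding be hidden? If fungi passed on the plant pattern unchanged, their grazers would look like herbivores. Saprotrophs rework nitrogen and should sit near level 2, but they also make their own phenylalanine, so I would not simply assume this. Her fungal samples test it directly. Likewise, tree litter could have a different offset from herbs, but she is collecting both and checking the baseline locally.

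Could a value near 3 appear without any fungal feeding? Bacteria or animal remains could produce it, but these also represent feeding above herbivore level, and she claims only consistency with a fungal diet. Algae concern me more, because their different offset would place a pure algal grazer at roughly 3.5 on her scale. However, reaching 3 on plants and algae alone would require roughly two thirds of dietary protein to be algal. That seems unlikely across eight plots of shaded woodland floor in June, although it would be plausible on bark.

I see little room for preparation to create the signal. Gut clearance limits the contribution from undigested food, and pooling supplies enough nitrogen while suiting a question about the population. Hydrolysis converts glutamine to glutamic acid, but the usual calibration already includes that conversion. Norleucine and the bracketing mixtures should reveal drift or inconsistent derivatisation.

I would go ahead as planned. I am fairly confident that the risk of confusing the two trophic levels is low, because her local samples test the main assumptions and her interpretation stops short of claiming that fungi are the only possible food.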